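Lifetime FRET is meant to measure protein association, through the shortening of one tag's fluorescence by another nearby. A mutation can, for unknown reasons, change the tag's lifetime by itself. Users who apply the wild-type reference to every mutant then misread that change as more or less association.

Muscle MRI has its own borrowed number. Taking water's free diffusivity from measurements along the fibres probably overstates it, and the software compensates with smaller, leakier fibres. In each case, an input that was assumed leaves its error in a plausible output.

The following kind of stopped-flow booking raises the same issue.

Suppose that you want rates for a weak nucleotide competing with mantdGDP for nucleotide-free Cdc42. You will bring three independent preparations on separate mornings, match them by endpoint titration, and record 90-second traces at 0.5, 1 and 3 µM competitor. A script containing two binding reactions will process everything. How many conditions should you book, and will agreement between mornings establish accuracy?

Every replicate inherits the script's assumption about the starting material, so all could agree and be wrong. Assuming fully ready protein corresponds to borrowing the lifetime or diffusivity, and the competitor's rates take up the error. KRas can bind with an extra slow phase, probably because 20–30% starts in a non-binding state that titration overlooks. Should Cdc42 behave similarly, expect overestimated on-rates.

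Book twelve conditions, four per preparation. The fourth is 1 µM protein with 1 µM probe and no competitor, for the full 90 seconds. Check whether numerically integrated one-step binding describes it. If a slow excess remains, correcting one reference number won't suffice, because a reaction is missing. Add reversible conversion from non-binding protein, and fit each preparation's four conditions jointly, with its own pool size, before averaging rates.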